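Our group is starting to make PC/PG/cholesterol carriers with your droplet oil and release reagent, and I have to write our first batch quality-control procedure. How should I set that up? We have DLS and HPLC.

Build it around size, composition and process residues, setting provisional limits from three to five good batches. Record reagent lots, pH and osmolality each time.

Run DLS in triplicate at a fixed dilution. For submicron carriers, start with size within 10% of target and PDI below 0.2, which may require filtering. Above about a micron, use microscopy.

Measure each lipid by HPLC with charged aerosol or evaporative light scattering detection, since UV detects phospholipids poorly. Droplet fusion and release can retain PG better than PC, potentially doubling its fraction. Your mix may differ, so measure each lipid's recovery in pilot batches, including cholesterol. Divide each target fraction by its recovery and rescale to 100% for the starting mix. Check every finished batch, starting with limits of ±10% of target. Also report lipid recovery and encapsulated versus free cargo.

Neither routine method establishes that oil, surfactant and release reagent are gone. Assuming yours are fluorinated, send initial batches and a lipid-free process blank for fluorine-19 NMR, repeating after process changes. Retest a refrigerated aliquot after a week, and add endotoxin and sterility tests for biological use.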